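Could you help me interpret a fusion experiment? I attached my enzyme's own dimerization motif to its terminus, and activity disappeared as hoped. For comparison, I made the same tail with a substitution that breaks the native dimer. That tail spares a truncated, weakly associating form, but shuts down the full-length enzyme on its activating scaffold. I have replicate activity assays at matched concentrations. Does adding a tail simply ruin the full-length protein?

Results like these can arise when a weakened motif still binds because it is tethered. In a symmetric dimer your substitution damages both partners, whereas the tail meets an intact site. The uncapped fraction is 1/(1 + C/K), with C the effective tail concentration and K its untethered dissociation constant. At an illustrative C of 10 mM, even a K of 1 mM leaves about 90% capped. A form that grips its partner harder may also grip the tail harder, so your truncated enzyme cannot validate the control.

1. Scramble the motif, preserving composition and linker while shifting the key contacts out of register.
2. Assay equal concentrations of unfused, native-tail and scrambled-tail full-length enzyme, on the scaffold and in your working buffer.
3. If the native tail inhibits and the scramble matches unfused enzyme, accept a specific block and suspect residual binding by the mutant.
4. If the scramble inhibits, try another scramble and the linker alone to separate chance binding from fusion damage.

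This explanation is inferred from one protein, so let your own comparison decide.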